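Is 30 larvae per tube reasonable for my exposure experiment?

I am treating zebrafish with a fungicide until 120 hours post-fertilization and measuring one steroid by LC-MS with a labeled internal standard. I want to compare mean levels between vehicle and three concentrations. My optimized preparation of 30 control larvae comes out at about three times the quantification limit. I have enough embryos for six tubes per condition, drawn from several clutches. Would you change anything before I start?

Pooling is the standard approach, and its weakness is that it averages animals that may have responded very differently. That is a needless loss in untargeted profiling on a sensitive Q-TOF, where one larva of this age can give as many filtered features as ten and can be matched to its own morphology. Even there, findings vary by lab, so anyone relying on it should try one, two and ten larvae first.

Your 30 larvae, though, give only three times the quantification limit. One would give about a tenth of that limit. You need the tissue, and pools can answer your question about group means, so go ahead.

1. Split each clutch among vehicle and all three concentrations. Use a separately exposed dish for every tube, so that the six replicates are independent.

2. Record deaths, hatching and abnormalities for each dish. Decide beforehand how survivors will be chosen, and apply that rule everywhere.

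3. Collect 30 larvae per tube at the same age and time of day. Handle them identically, remove excess water and freeze promptly.

4. Add your internal standard at the start of extraction and follow the preparation you have already optimized.

5. Run blanks, calibrators and repeated quality-control aliquots with the samples, and randomize the injection order.

6. Check a spare high-concentration pool early. A fall of more than about two thirds would put the steroid below your quantification limit, in which case you should enlarge the pools in every group.

7. Express the result as amount per larva and compare conditions with clutch as a blocking factor. Your sample size is six per condition, because the tube is the replicate.

Report the values as averages among survivors, alongside the abnormality counts. If the highest concentration also causes severe delay, consider general toxicity before claiming a specific effect on steroid metabolism.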